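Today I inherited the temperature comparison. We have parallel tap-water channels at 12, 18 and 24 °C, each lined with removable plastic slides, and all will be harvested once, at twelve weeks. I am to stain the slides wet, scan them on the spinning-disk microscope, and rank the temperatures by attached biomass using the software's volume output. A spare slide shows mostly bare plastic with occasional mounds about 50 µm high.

The bare plastic does not reassure me, because most cells will be in those mounds. If only their outsides take up dye, I will lose the most signal from the channel with the biggest mounds. Temperatures differing severalfold in cell numbers could then look alike, with excellent replicate agreement. A spinning disk depends on dye reaching the cells just as a point scanner does.

Above all, I need a second measurement from each slide, and there is only one harvest at which to get it.

1. Beforehand, I will take the most developed spares and increase staining time or concentration until mound interiors get no brighter, checking background on sterile plastic.
2. At harvest, I will cut every slide into an imaging piece and a recovery piece of known area.
3. I will sonicate the recovery piece for about three minutes in filtered, dechlorinated water, scrape it, rinse it and combine the liquids.
4. I will count total cells by flow cytometry with SYBR Green I, adding propidium iodide for intact counts. Intracellular ATP will be total ATP less that in a 0.1 µm filtrate. Multiplying by combined volume and dividing by area puts each on a surface basis.
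5. For every temperature, I will look through the largest mounds in XZ and YZ, since a projection can cover a dark core with its bright cap.
6. I will compute foreground voxels × voxel volume ÷ imaged area. For hollow mounds, I will give this as a lower bound, along with a version filled slice by slice.

If volumes match but counts and ATP differ and mounds look hollow, I will rank by counts and ATP and keep the images for structure. Stronger staining and filling are unproven fixes, as attenuation or cavities could also darken cores, so I will check both against my counts. Those can themselves be skewed by leftover clumps, sonication damage or extracellular DNA.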